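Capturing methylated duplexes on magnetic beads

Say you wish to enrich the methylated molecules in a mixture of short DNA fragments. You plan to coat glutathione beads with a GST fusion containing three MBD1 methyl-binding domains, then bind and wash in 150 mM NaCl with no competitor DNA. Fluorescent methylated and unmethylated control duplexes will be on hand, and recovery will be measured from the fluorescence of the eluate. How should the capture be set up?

In polarization assays on short DNA without competitor, this fusion has scant methylation preference at 150 mM NaCl and a strong one at 300–400 mM. Agreement between labs is incomplete, and the effect isn't established on beads. If it carries over, your planned capture would recover plenty of DNA with little enrichment.

1. Before committing samples, prepare binding and wash buffers at 150, 300 and 400 mM NaCl. Keep everything else identical so that differences reflect salt.

2. Incubate equal amounts of each control duplex separately with coated beads in each buffer. The unmethylated control reveals indiscriminate capture.

3. Include beads carrying GST alone, to identify DNA sticking to the support or tag.

4. Wash at the salt concentration used for binding, then elute. Measure eluates and inputs in matching buffer so that their fluorescence is comparable.

5. Calculate recovery as eluted DNA divided by input DNA. Divide methylated recovery by unmethylated recovery, since yield alone cannot show selectivity.

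6. Process your samples at the salt concentration with the best ratio that still recovers enough methylated DNA for your next step.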